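A dark clump in a virus-treated bacterial culture can be made entirely of mutants that cannot produce biofilm matrix. Software that counts dark objects still calls it biofilm, so the mutants seem healthier at building it than they are. Measuring known false clumps allows them to be excluded with a maximum area.

Whenever objects are recognised only by their form, we need to know what else takes that form.

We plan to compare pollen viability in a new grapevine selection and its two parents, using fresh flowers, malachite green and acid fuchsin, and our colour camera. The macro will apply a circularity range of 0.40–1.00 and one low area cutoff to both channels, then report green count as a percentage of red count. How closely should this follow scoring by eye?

These filters test form without testing identity, which lets mimics add to the count. Our version of the clump is a balloon-like stained blob, probably expelled cytoplasm, attached to or beside viable grains in some genotypes. It is counted in green but absent from red. Expect agreement where blobs are absent, and inflated scores where they are common, which could make the selection falsely outperform its parents. Because our mimic is smaller than its target, we need a higher minimum, applied to green alone.

1. Measure hand-classified aborted grains, viable grains and blobs from all three genotypes.
2. Put the red minimum below the smallest aborted grains.
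3. Put the green minimum just below the viable grains of the smallest-grained genotype.
4. Count about 1,000 grains per sample and compare with manual scores within each genotype, counting manually if blobs are as large as viable grains.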